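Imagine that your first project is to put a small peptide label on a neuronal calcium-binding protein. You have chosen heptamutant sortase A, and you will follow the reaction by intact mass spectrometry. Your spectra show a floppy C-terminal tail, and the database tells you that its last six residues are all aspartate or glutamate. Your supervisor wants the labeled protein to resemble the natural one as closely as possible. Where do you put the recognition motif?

Many of you will say to put it right on the end, because the enzyme can already reach it. But read the five residues leading into the motif. When they are strongly acidic, you can wait all afternoon and still have unlabeled protein. Perhaps they hinder the motif's leucine from entering the enzyme's hydrophobic pocket. We have few examples, and we don't know how many acidic residues it takes.

So separate the two. One glycine can get you to around nine-tenths conversion in a few hours at room temperature. A ten-residue glycine-serine spacer can finish in about half an hour. Your supervisor wants a near-native protein, so choose the single glycine, in addition to the standard one following the motif.

Those times assume a huge excess of partner, so check yours at the concentration you will really use. Sample every half hour for four hours, and divide the product's peak area by that of product, substrate and hydrolyzed protein together, adducts included. Harvest at the plateau, then check calcium binding against the native protein.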